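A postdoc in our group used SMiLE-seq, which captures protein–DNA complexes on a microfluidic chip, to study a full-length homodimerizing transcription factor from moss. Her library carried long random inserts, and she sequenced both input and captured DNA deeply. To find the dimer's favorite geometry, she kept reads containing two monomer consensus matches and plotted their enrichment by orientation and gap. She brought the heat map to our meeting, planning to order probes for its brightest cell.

Taken as it stands, the heat map could name the wrong favorite and show a heavily used tight arrangement as blank. When half-sites abut or lie about one base apart, one can take on a different base preference. Her filter would discard those reads before they were counted.

We advised returning to the unfiltered reads. She should find long seeds enriched over input and build a matrix from each seed and its single-mismatch neighbors, spanning the entire dimer site. Neither half should be required to resemble the monomer, and one geometry may need several matrices.

Any unfamiliar half then needs testing. She should scan reserved reads and shuffled copies, starting at p = 0.00001, and repeat after changing that half's informative bases. A sharp loss of matches supports its contribution, whereas little change suggests that the familiar half accounts for the enrichment. Her gel shifts should compare surviving candidates with a single-site probe.

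Few such sites have been validated, and close relatives can differ. If her freely learned halves both resemble the monomer, the original map can stand.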